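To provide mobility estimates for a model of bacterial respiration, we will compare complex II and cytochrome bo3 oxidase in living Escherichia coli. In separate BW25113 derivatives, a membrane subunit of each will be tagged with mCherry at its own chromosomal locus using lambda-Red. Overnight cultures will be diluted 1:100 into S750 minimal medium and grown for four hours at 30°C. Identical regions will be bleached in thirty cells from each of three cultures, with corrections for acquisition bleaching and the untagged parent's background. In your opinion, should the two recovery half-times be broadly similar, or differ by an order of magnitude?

Both tags sit on integral membrane subunits expressed from their own loci, so the comparison is between two complexes moving in the same bilayer. Diffusion there depends only modestly on the radius of the embedded portion. Even allowing for complex II forming trimers, the radii should differ by no more than roughly twofold.

Could the signal come from something other than intact complexes? To produce a tenfold difference, cleaved or aggregated protein would have to supply much of one strain's fluorescence. Native expression of a monomeric tag makes substantial aggregation unlikely, and unassembled membrane subunits tend to be degraded and would diffuse only somewhat faster anyway. Free mCherry would visibly fill the cytoplasm and equilibrate within a fraction of a second, so it would be hard to mistake for membrane recovery.

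I expect broadly similar half-times, roughly seconds to tens of seconds depending on bleach size, and probably within two- to threefold of each other. Matched bleach regions, the stated corrections and three independent cultures are adequate for that comparison.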